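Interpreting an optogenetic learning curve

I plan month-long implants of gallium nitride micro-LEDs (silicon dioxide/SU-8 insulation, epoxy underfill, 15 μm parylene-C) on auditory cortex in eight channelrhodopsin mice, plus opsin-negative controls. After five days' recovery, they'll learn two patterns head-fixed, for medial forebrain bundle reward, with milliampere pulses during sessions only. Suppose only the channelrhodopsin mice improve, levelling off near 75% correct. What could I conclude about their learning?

I start with what the mouse experiences. For most of the day, the implant is an unpowered object in warm, salty fluid. During a session, it produces brief flashes, some heat and, if channelrhodopsin is present, bursts of cortical activity followed by reward for the correct choice. The mouse could use stray light, warmth or an electrical sensation as its cue. However, opsin-negative mice given the same pulses and effective rewards have those cues too, and they don't improve. That makes such cues an unlikely explanation.

Next I wonder whether the neurons still receive the same stimulus in week four. If fluid reached the contacts, corrosion could dim the LEDs, and improving skill combined with a fading cue could resemble a plateau. That would require substantial loss of output across several implants on a similar schedule. Gallium nitride is chemically robust, 15 μm of parylene-C over insulation and underfill is a substantial barrier for one month, and voltage is applied only during sessions. I could imagine an occasional failure, but would expect dead pixels, altered electrical readings or a decline in one animal, rather than a shared, stable plateau. Checking output after explantation would be easy, but I wouldn't assume degradation.

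The neurons may also respond less during repeated pulses as channelrhodopsin desensitizes. It recovers over seconds to tens of seconds, so this is a recurring property of the stimulus and should not accumulate over weeks.

I would conclude that the mice learned to discriminate the two patterns through channelrhodopsin-driven cortical activity, reaching about 75% correct against a chance level of 50% for balanced trials. I would treat that plateau as their real performance with these patterns, rewards and training conditions. It would not establish a ceiling on cortical discrimination, show that they heard a sound, or identify which difference between the patterns they used.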